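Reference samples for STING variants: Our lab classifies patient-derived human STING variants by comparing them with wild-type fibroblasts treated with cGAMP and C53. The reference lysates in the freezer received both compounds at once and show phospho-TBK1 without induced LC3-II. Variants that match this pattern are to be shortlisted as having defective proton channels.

1. Remake the reference. Co-treatment holds STING in pre-Golgi puncta where TBK1 remains active, so this pattern cannot identify a channel defect.
2. Give cGAMP alone, adding C53 at peak STING–GM130 overlap, usually 30–60 minutes, before LC3 puncta appear. This lets transport precede inhibition.
3. Harvest two hours after stimulation, when uninhibited lipidation has plateaued.
4. Image both dosing schedules, since other labs' findings vary. Require Golgi entry and exit in the new reference.
5. Image shortlisted variants too, because faulty trafficking could also prevent their lipidation.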